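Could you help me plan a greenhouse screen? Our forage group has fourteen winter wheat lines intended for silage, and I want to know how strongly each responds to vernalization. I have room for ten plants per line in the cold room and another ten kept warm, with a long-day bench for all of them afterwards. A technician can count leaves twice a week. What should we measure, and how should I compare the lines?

Most people would start by counting final leaves on the main shoot and looking for fewer after chilling, and that is the right choice here. The test misleads in greenhouse-grown timothy clones, where leaf number usually barely moves even though cold hastens heading or is required for it. Those plants have to be judged by heading under 16 h days. Your lines are winter wheat, and leaf number remains a valid measure in winter cereals.

1. Germinate the seed for the cold treatment, and chill the young seedlings at about 4 to 6 °C, with light, for eight weeks.

2. Sow the warm controls later, timing them to reach about the same leaf stage as the chilled plants on transfer day. Keep a record of every leaf from the first onwards in both groups.

3. Move both groups to the same bench at about 20/15 °C under 16 h days. Randomize the pots so that no line or treatment occupies one corner.

4. Tag each main shoot. At the twice-weekly visits, mark and number its new leaves, because the earliest ones will wither before the count is finished. Leave out the leaves of side tillers.

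5. Continue until the flag leaf appears, and record its number as the final leaf number. Unchilled plants may take much longer. If any have no flag leaf when you must stop, report their counts separately as minimum values.

6. For each line, subtract the mean final leaf number of the chilled plants from that of the controls. Give the difference with its standard error, the chilling duration and the day length. Where the controls never finished, give the difference as a lower bound.

Then rank the lines by leaves saved, and treat those with the largest reductions as the most responsive to vernalization.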